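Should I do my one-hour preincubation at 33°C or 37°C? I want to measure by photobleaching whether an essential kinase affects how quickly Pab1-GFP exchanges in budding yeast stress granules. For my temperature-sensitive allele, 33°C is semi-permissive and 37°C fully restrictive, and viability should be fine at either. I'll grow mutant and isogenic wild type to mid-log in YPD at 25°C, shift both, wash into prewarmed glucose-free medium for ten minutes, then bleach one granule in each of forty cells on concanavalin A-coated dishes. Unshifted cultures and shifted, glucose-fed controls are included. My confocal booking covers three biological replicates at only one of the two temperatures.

An hour is long enough to inactivate many temperature-sensitive proteins and let existing phosphorylation turn over. At 33°C, though, your kinase retains enough activity to support some growth, and even a small active fraction might keep the relevant substrates phosphorylated. Forty cells sharpen each replicate's estimate, but you still have only three independent comparisons. A partial effect could disappear into day-to-day variation, leaving a negative result that says very little.

The cost of 37°C is the twelve-degree jump. Substantial heat-driven Pab1 condensation generally needs temperatures nearer 40°C or above, so granules caused by heat alone are a lesser concern, and your shifted, glucose-fed controls would expose them. Viability is adequate at either temperature, and the isogenic wild type accounts for general temperature effects on exchange.

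What concerns me more is the hour of adaptation set against just ten minutes of starvation. The heat-shock response starts within minutes, and the Hsp70 and Hsp104 it produces persist well after transcription subsides. Those chaperones disperse Pab1 condensates. Meanwhile, ten minutes without glucose is already early for visible stress granules, which can lag well behind translational arrest. You could therefore reach the confocal with too few granules to bleach, even in wild type. Your unshifted cultures would explain that failure, but only after you had spent the booking. A shift to 33°C should induce less of this protection, although it would not avoid it entirely, and you would be accepting incomplete kinase inactivation to reduce an uncertain risk.

That uncertainty is cheap to resolve on an ordinary fluorescence microscope. Before the booking, take both strains through the shift and wash at both temperatures, and look at ten, twenty and thirty minutes. Plan on 37°C, using ten minutes if both strains have bleachable granules by then, or otherwise the earliest time at which both do. If usable granules form only after the 33°C shift, run all three replicates there instead, and treat an unchanged recovery rate as inconclusive.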